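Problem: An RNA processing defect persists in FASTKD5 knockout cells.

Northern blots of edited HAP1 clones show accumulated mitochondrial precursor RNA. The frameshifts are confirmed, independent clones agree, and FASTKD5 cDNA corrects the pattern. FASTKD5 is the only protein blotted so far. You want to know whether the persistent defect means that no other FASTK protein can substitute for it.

The parent is HAP1, which can have no detectable FASTKD2 before any editing. In that background a FASTKD2 knockout would remove nothing, and your clones would be short of two family members. Agreement among clones and successful rescue cannot exclude this. Some laboratories do detect FASTKD2 in HAP1, so establish what your stock contains.

Diagnosis: Test the parent for all six members by RT-PCR and immunoblot. Load 143B as the FASTKD2 positive control, and probe both whole cells and enriched mitochondria, including a mitochondrial loading marker. If 143B is also blank, fix the assay first.

Remedy: If FASTKD2 is missing, state this and confine your conclusion to the relatives present. Its influence on your phenotype is unknown. To find out, introduce FASTKD2 or empty vector into both parent and knockout. A narrower gap between them with FASTKD2 supports compensation.

Follow-up: Probe the clones for gains and losses across the family and its related machinery. Losing FASTKD5 can reduce FASTKD3, MRPP1 and ELAC2, so some precursor accumulation may be indirect. Confirm that rescue restores their levels.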